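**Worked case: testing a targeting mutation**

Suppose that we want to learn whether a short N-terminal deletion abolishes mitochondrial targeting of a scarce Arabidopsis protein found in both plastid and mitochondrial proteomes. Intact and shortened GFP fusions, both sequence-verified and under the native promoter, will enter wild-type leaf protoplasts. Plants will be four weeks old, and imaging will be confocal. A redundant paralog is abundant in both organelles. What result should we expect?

An accidental frameshift would ruin the comparison, but sequencing has excluded it. The weakness lies in needing to see a minor protein while its major counterpart is present. Such a protein can be undetectable in a compartment that it is able to enter, even when the illumination is raised enough to saturate its main signal. This behaviour is documented for just one pair and remains unexplained.

Here, both fusions may appear solely in plastids. The deletion could then be credited with removing a signal that the intact protein never gave, or the proteomics dismissed as contamination.

First establish a background in which the intact fusion is visible in mitochondria. Transfect it into wild-type and verified paralog-knockout protoplasts side by side, and test a strong-promoter version in wild type. Image after about 24 hours with matched settings, using the tagged paralog as a mitochondrial positive control. If the knockout reveals the pool, compare the intact and shortened fusions in that background, recording the fraction of positive cells per preparation.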